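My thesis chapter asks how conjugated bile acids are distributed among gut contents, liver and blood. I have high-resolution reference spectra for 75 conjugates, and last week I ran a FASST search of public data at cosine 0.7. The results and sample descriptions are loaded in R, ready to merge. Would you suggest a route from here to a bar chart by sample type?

Hold off on merging, because those rows are still only candidates. FASST judges reduced versions of the spectra, which probably conceals evidence against a match. Conjugates with a few dominant fragments are vulnerable, and your bars could be too tall by an order of magnitude. Inspecting selected matches cannot clean a whole table.

1. Obtain the raw spectrum for every row through a spectrum resolver. Keep unretrievable rows out of the counts.
2. Compute a fresh cosine from the unfiltered peaks, paired one-to-one within 0.02 Da. Scale intensities consistently, add up the products of the pairs, and divide by √(Σa² × Σb²), where a and b run over all query and hit intensities. This step makes the biggest difference.
3. Require a value above 0.7 and initially three or more paired ions, refining both on borderline mirror plots.
4. Note what proportion remains for each reference, since no universal correction exists.
5. Now merge, and draw the chart before and after rescoring. Check whether differences follow instrument type.

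In your chapter, describe survivors as putative, and avoid treating missing matches as absence.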